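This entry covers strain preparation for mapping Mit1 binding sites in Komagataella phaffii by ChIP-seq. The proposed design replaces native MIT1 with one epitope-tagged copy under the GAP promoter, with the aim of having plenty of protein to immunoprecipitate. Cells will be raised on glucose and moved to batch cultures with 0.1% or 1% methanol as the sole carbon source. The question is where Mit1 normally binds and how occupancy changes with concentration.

1. Put the single tagged copy under the native MIT1 promoter. One GAP-driven copy yields too little activator on methanol, lowering alcohol oxidase and DAS transcripts and slowing growth. The resulting map would describe cells short of Mit1.

2. Do not substitute extra GAP-driven copies when comparing concentrations. Two restore growth, but the normal peak in target expression near 0.1% methanol stays lost.

3. Confirm copy number in two or three clones, because activator dose affects target expression.

4. Grow them beside the untagged parent for several days at both methanol concentrations. Glucose cultures can look normal despite an activator shortage, and this comparison also checks whether the tag impairs growth.

5. Reserve GAP for separate experiments that require constitutive expression. Begin those with two copies and the same growth comparison. Add a copy if they lag, and abandon GAP if the lag remains.

For the present map, tag MIT1 at its own locus, leave its promoter intact, and prepare chromatin from clones that keep pace with the parent.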